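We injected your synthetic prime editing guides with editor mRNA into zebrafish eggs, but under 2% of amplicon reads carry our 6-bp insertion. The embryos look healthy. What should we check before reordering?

My best bet is that the editor is the limit, since under 2% is common with nickase prime editors in zebrafish. If you're using PE2 or PEmax, try the same guides with a nuclease prime editor, which often does better for short insertions but makes more indels. Purified editor protein is another option. Inject into the cell at the early one-cell stage and try incubating at 32°C.

Next, consider a weak spacer or poor mRNA. Inject the prime editing guide with ordinary Cas9, alongside a standard guide with the same spacer, and sequence about ten embryos each. If neither gives indels, check your fish for target polymorphisms, then choose another spacer. If only the standard guide works, suspect degradation or the extension pairing with the spacer. Heat and refold a fresh aliquot. If both cut, check the editor mRNA on a denaturing gel and remake it, capped and tailed, if it's smeared.

Also confirm that the template places the insertion close to the nick, ideally disrupting the PAM or seed, and that your analysis isn't discarding insertion reads. Check that the template includes about 13 bases of downstream homology. The nickase needs an arm, and without one the nuclease relies on end joining, which tends to give far fewer exact insertions.

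I'd reorder only if those checks point to the guide, comparing primer-binding sites of about 7 and 10 bases with protected ends. If editing stays low, Cas9 with a single-stranded oligo donor is a sensible fallback.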